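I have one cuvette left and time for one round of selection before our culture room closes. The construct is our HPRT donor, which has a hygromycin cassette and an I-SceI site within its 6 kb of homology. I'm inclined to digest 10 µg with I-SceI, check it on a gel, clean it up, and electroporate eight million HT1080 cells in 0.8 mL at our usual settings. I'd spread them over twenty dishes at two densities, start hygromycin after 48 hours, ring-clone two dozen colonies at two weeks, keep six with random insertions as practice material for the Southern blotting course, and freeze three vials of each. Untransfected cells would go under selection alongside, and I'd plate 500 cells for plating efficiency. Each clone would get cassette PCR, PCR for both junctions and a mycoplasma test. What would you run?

With one cuvette, the main question is whether you will get enough colonies. Even if only half the cells survive and one survivor in 100,000 integrates stably, you would have about forty, and I would expect linear DNA in HT1080 to do better than that. The yield is uncertain by at least tenfold, but twenty dishes at two densities should leave well-separated colonies even if there are a thousand. Ten micrograms is adequate after ordinary cleanup losses, and much more could encourage multicopy insertions.

Cutting within the homology does favour recombination at HPRT, which might seem to work against you. In human cells, though, random integration normally outnumbers targeting by a wide margin, and hygromycin selects for both. Nearly all your clones should be the kind you want, so you could lose half of the two dozen and still choose six comfortably. A failed junction PCR could make a targeted clone look random, but such clones should be rare, and the Southern itself would reveal one. Concatemers or rearranged ends would simply give the students more interesting bands.

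The gel catches incomplete digestion before you commit the cuvette, 48 hours allows resistance to develop, and the untransfected cells will show whether selection has finished. Plating straight after the pulse also makes separate colonies likely to be independent. Expansion and freezing will take roughly two to three weeks after picking, which I take to be part of the round you have budgeted.

I would run it exactly as you describe, and freeze six healthy, mycoplasma-free clones that are positive for the cassette and negative at both junctions.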